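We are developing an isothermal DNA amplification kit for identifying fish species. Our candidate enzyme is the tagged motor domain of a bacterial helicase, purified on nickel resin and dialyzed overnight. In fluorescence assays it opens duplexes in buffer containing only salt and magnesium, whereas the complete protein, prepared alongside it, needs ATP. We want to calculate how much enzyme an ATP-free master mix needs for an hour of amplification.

The dose depends on whether the enzyme brings a finite fuel supply with it. A truncated motor can apparently keep nucleotide through purification and overnight dialysis even when its parent does not. At 1 µM enzyme and 10 nM DNA, one nucleotide per subunit supplies a hundred per duplex, which sustained amplification could exhaust.

Such cargo shows up because absorbances add. Protein contributes its molar extinction coefficient ε, tag included, at 280 nm and about 0.6ε at 260 nm. Each adenine nucleotide contributes 2,300 and 15,400, respectively. With n per subunit, A260/A280 is

R = (0.6ε + 15,400n)/(ε + 2,300n),

so n = ε(R − 0.6)/(15,400 − 2,300R).

Read both proteins against their dialysis buffer. Dialyze the motor further until R settles near 0.6, testing for nucleic acid if it stays high. Then assay old and new samples at equal concentrations, with and without ATP.

If unwinding now requires ATP, put ATP in the mix before titrating enzyme. Failure under both conditions suggests damage. Evidence for retention is limited and indirect, so let this retest decide.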